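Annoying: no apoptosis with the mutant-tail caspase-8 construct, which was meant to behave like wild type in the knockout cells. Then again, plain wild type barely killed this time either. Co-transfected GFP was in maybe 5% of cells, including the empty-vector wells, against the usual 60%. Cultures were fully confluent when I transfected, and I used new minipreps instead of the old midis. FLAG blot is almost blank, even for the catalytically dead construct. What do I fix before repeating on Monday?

Fix the transfection first. With 5% GFP even in empty-vector wells and almost no catalytically dead protein, this was a delivery failure, and it says nothing about your mutant yet.

1. Plate for about 70% confluence on Monday. Full confluence is the likeliest culprit, since crowded cells divide less and transfect poorly. Passage the overgrown stock first, then seed two or three densities on Sunday and pick the best.

2. Go back to midipreps. Minipreps can carry endotoxin and salt, and RNA can inflate the concentration reading. Prepare any missing construct with a low-endotoxin kit, ideally alongside wild type, and check for mostly supercoiled DNA on a gel.

3. Run a GFP pilot if there is time. Compare old midi and new mini empty vector, each with GFP, in subconfluent and confluent cells. That separates the two causes within 24 hours. Use your previous recipe, or start with 500 ng total DNA and 1 to 1.5 µL lipid reagent per well of a 24-well plate. If even the old DNA fails in subconfluent cells, try fresh reagent, test for mycoplasma and thaw an earlier passage.

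4. Repeat with empty vector, wild type, mutant and catalytically dead constructs. Use two or three caspase plasmid doses with total DNA held constant, since heavy caspase-8 overexpression kills by itself and can hide a partial defect. If you trigger death with a ligand, include parental cells to show that it works.

Judge delivery by GFP in the empty-vector and catalytically dead wells, and only interpret the mutant once those are back near 60% and wild type kills clearly. Collect floating cells for both the death assay and the blot, and load an old FLAG-positive lysate if you have one. Active caspase-8 processes itself and kills the cells expressing it, so compare expression in parallel wells given 20 µM zVAD-fmk at transfection, adding necrostatin-1 if your cells express RIPK3.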